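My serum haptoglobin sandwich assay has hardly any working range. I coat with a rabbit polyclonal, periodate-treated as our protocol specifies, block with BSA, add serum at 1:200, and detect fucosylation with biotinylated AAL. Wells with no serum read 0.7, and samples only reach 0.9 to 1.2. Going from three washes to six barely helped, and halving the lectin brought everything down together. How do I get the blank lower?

Most likely AAL is still binding glycans on your capture antibody, with glycoprotein contaminants in the BSA next. Both are real lectin binding, which washing won't fix.

Run one serum-free plate comparing coated and uncoated wells, each with BSA or a protein-free blocker. Include wells without AAL, and with AAL plus 100 mM fucose to confirm sugar dependence.

1. If the blank follows the antibody, oxidation is probably incomplete. Use freshly made 10 to 20 mM periodate in acetate, pH 4.5 to 5.5, for an hour at 4 °C in the dark. Desalt the antibody first, since glycerol or sugars in the stock consume periodate. Try coating at 1 to 2 µg/mL, and check it still captures haptoglobin.
2. If it follows the BSA, switch to a carbohydrate-free blocker, including in your diluents.
3. If it follows the antibody but resists fucose, leftover aldehydes may be trapping lectin. Quench with 50 mM ethanolamine plus cyanoborohydride before blocking.
4. If it persists without AAL, titrate down the streptavidin conjugate and check the substrate.

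If the antibody blank won't budge, use F(ab')2 fragments or PNGase F-treated antibody, though some Fab glycans can survive either approach.

Aim for a blank below 0.2, then retitrate the serum. At 1:200, haptoglobin probably saturates the coat, which is useful for comparing fucosylation per molecule.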